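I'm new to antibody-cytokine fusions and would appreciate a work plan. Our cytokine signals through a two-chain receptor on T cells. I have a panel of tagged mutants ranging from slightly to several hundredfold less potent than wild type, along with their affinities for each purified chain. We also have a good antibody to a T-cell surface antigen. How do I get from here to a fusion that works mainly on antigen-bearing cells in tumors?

Your most important measurement is still missing: how well does each mutant bind a living cell with both chains? Some weak mutants fail to land on the cell, and an antibody can fix that. Others land normally through one chain and fail afterward, so extra anchoring does little. Your present data cannot reliably separate them.

First, run flow binding curves beside wild type, with no targeting antibody attached, as it would mask the differences. Try 10 pM to 1 µM, making sure wild type plateaus. Detect the common tag, remove background using receptor-negative cells, and verify the pattern on activated T cells.

Second, keep mutants with a large binding loss and some signaling at the top doses. Set aside weak mutants that bind normally. Use your purified-chain affinities only to identify the damaged contact. If your cytokine is IL-12, begin at the p40 interface.

Third, fuse each survivor to your antibody and to an irrelevant one in the same format. Test both on antigen-positive and antigen-negative reporters, diluting widely enough to capture wild-type and untargeted mutant potency. Rescue equals EC50(control) / EC50(targeted). Don't assume that a hundredfold loss means a hundredfold recovery.

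Fourth, make sure rescue is absent without antigen and fades with increasing free blocking antibody.

Fifth, combine equal numbers of dyed antigen-positive and undyed antigen-knockout activated T cells. After 30 minutes with either fusion, stain for the relevant phospho-STAT. Only the dyed cells should benefit from targeting.

Finally, quantify antigen and receptor with calibration beads and saturating antibodies, and check that the reporters' ratio resembles that on tumor-infiltrating T cells.

This approach has only a small base in IL-12, so let your measured rescue have the last word. It doesn't cover protease-activated designs or delivery from neighboring cells.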